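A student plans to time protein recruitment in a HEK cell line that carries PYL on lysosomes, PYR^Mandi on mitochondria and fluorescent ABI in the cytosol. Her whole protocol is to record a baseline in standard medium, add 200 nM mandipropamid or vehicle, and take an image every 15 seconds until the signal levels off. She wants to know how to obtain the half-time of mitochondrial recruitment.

Question 1: When does this receptor pair let one input trigger both outputs?

It can happen with micromolar cell-permeable abscisic acid, which can weakly activate PYR^Mandi as well as PYL.

Question 2: Does that affect her protocol?

It does not. She adds only mandipropamid, and without added abscisic acid that leak cannot arise.

Question 3: How should she get the half-time?

She should plot background-corrected mitochondrial fluorescence over time, check that vehicle stays flat, and report the time from addition until the signal is halfway between baseline and plateau.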